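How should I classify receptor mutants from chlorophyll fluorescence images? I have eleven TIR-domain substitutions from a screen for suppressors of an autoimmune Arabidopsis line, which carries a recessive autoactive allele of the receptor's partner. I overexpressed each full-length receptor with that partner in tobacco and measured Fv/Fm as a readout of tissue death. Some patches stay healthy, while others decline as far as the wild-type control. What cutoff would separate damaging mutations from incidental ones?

Any cutoff applied to those images alone could label damaged receptors as functional. An overexpressed receptor pair can kill tissue even when its TIR domain signals poorly, and the camera then records an ordinary dead patch. You also need to ask whether each domain can kill by itself.

1. Find a wild-type TIR fragment that reliably causes death. In RPS4, residues 1–250 with C-terminal GFP work. Build in each substitution. The test requires an autoactive fragment that spans the changed residue.

2. Infiltrate these into Nicotiana tabacum with no partner or effector. Put the wild-type fragment and GFP alone on every leaf, image at about three days, and confirm that low Fv/Fm corresponds to collapse.

3. Repeat the full-length series with the autoactive partner, omitting the wild-type partner, which can suppress it. Separately, test the wild-type partner plus effector. Extra triggers cannot replace step 2.

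4. Blot both formats from tissue taken before collapse, since scarce protein can also explain a healthy patch.

5. Compare each mutant with its matching wild type on the same leaf. Reproducibly reduced death in either format, with normal accumulation, means impaired. Two failures are most convincing. If only the fragment fails, report a TIR signaling defect undetected by the full-length assay. A change is possibly incidental only if both formats work.

6. For those possibly incidental changes and for conflicting results, cross the suppressor line to a partner knockout and to a knockout of both genes. The receptor mutation causes suppression if the first cross gives stunted progeny expressing defense genes and the second gives healthy progeny.

This approach rests on few alleles, and the fragment may be stricter than the plant. The crosses check that, as does adding a known neutral substitution to your panel.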